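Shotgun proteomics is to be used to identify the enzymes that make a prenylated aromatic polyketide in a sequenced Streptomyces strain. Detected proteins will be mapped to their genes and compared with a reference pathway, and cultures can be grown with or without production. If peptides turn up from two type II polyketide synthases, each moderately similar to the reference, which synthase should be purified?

Peptides establish presence and scores establish resemblance, so neither identifies the product. Indeed, in Streptomyces gene comparisons, griseusin's producer scores worse throughout the core, while only its competitor's top hits include a related molecule's cluster. Prenylation needs an enzyme, so try the hypothesis that the locus encoding both a prenyltransferase and a complete minimal synthase makes the entire compound. Labs' findings diverge, so test what follows from it: that locus's ketosynthase transcript alone should increase between matched nonproducing and producing cultures. Purify the synthase whose expression behaves that way.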